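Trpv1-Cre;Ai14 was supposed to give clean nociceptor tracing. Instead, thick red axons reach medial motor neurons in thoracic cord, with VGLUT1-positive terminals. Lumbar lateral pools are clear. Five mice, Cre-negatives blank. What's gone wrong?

Probably nothing has gone wrong technically. Thick axons with VGLUT1-positive terminals on motor neurons look like Ia proprioceptive afferents, and some of the proprioceptors supplying back muscles express Trpv1 transiently before birth. Ai14 permanently records any Cre activity, and the Trpv1 lineage is much broader than adult TRPV1 expression. These afferents contact the median motor column, which supplies the back muscles. Limb proprioceptors express different genes and are largely unlabelled, which explains why the lumbar lateral pools are clear.

Blank Cre-negatives argue against reporter leak, and germline recombination would give far more widespread label. The main alternatives are ectopic Cre activity in those same proprioceptors, or a labelled descending pathway, since corticospinal terminals also contain VGLUT1.

I would check in this order:

1. Stain T6 to T9 and L3 to L4 DRGs separately for parvalbumin and Runx3. Tomato-positive proprioceptors enriched at thoracic levels would largely settle it. In your existing sections, see whether the axons trace back to the dorsal roots, and look at the lumbar median column, where I'd expect some red terminals too.
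2. Look for red annulospiral endings in back muscle spindles, such as those of erector spinae, using a hindlimb muscle for comparison. CTB injected into back muscles can confirm which DRG neurons and motor pools are involved.
3. If doubt remains, run Trpv1 in situ hybridisation on the DRGs. Its absence from adult red proprioceptors would fit past expression, while finding it in a small subset of proprioceptors around embryonic day 15.5 would argue against ectopic Cre.

For cleaner tracing, give adult Trpv1-Cre mice without Ai14 a Cre-dependent AAV reporter, for example intrathecal AAV9, and wait three to four weeks. This reports current Cre activity, although it will favour peptidergic nociceptors and you should still check parvalbumin overlap, including in thoracic DRGs. Alternatively, use adult induction of Calca-CreER or Mrgprd-CreER for the peptidergic or nonpeptidergic populations.

Your existing mice remain useful for dorsal horn tracing with CGRP and IB4 costaining, provided you describe the label as Trpv1 lineage. Bear in mind that DTA or opsin crosses would probably hit these proprioceptors too, even if leg spindles and lumbar counts look normal. Keep the tissue, because selective genetic access to back muscle proprioceptors could be valuable in itself, although the line may label only some of them.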